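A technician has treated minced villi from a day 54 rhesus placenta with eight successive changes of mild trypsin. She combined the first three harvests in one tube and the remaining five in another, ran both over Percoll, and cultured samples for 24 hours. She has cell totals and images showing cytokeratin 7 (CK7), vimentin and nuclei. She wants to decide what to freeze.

Each digest samples only what earlier digests left behind. If mild trypsin clears surface material first and frees underlying cytotrophoblasts slowly, useful cells will peak late. That mechanism is untested, so the choice must rest on counts.

Among N nuclei, let T cells carry only CK7, D carry both markers and S carry only vimentin. The CK7 count is C = T + D. The desired purity is therefore P = 100 × (C − D) / N.

It follows that CK7 alone overstates purity by 100 × D / N. Early digests can be about half double-positive, so this error can conceal a twofold advantage for the late tube. Stopping early to avoid stroma assumes instead that S dominates later, yet S tends to stay small after Percoll and plating.

Late digests also tend to yield far more cells, so adding the early tube would lower purity for little gain. She should count 100–200 cells per field and freeze rounds 4–8 in 10% DMSO, provided P reaches 90. The exact boundary is poorly established, and scoring individual rounds next time would help locate it.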